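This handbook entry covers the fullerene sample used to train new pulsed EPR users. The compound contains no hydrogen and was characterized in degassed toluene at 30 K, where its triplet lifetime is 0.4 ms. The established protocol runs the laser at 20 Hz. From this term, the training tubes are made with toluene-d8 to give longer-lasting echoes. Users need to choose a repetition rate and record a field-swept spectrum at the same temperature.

A hasty correction for the new solvent would overstate this lifetime and could waste instrument time. Deuterating a glass can noticeably prolong a triplet when total decay is only a few per second, because the matrix may contribute around 1 s⁻¹. Here, 0.4 ms means 2,500 s⁻¹, so such a change is below 0.1%. Follow the established protocol.

1. Degas the sample and cool it to 30 K as usual, because oxygen and temperature can still affect the signal.

2. Use 0.4 ms for planning. Fast intrinsic decay dominates, so the solvent change calls for no multiplier or extra lifetime measurement.

3. Leave the laser at 20 Hz. The 50 ms interval spans 125 lifetimes, whereas about five are enough to clear 99% of the triplets.

4. Optimize the echo shortly after the flash, while the signal is strong, and acquire the field sweep.

5. Enter the solvent, its isotopic composition and the temperature in the log, so that later users can reproduce the conditions.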